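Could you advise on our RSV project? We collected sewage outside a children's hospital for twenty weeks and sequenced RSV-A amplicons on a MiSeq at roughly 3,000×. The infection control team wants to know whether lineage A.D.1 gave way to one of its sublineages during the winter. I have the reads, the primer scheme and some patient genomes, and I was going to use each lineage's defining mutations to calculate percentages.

Fit individual RSV genomes from a full tree, and leave lineage totals until last. This winter's viruses will differ from their lineage roots and may share mutations with a neighboring lineage. One mutation list per lineage can therefore create or hide a takeover, even with good coverage and tight bootstrap intervals.

1. Obtain a lineage-labeled RSV-A mutation-annotated tree covering the winter, with inferred ancestors and your patient genomes.
2. Supply it to WEPP with your reads, primers and reference. WEPP selects candidate genomes by read placement, fits their proportions to depth-weighted allele frequencies, and refines the set by pruning and adding neighbors.
3. Total the sublineage with its descendants, then the remaining A.D.1 separately. Combine them wherever coverage gaps leave genomes from both groups indistinguishable.
4. Inspect well-covered alleles that the fit explains poorly, since they may mark variants absent from the tree.

The benefit may shrink if local RSV is sparsely represented. Check by simulating known mixtures of patient genomes, including some withheld from the tree.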